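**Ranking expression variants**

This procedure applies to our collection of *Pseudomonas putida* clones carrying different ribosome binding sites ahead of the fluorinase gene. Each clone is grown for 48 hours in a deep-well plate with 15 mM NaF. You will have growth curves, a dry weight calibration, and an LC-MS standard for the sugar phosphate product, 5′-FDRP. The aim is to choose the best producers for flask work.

1. **Transfer the supernatants to a fresh plate after spinning.** Expect them to hold most of the 5′-FDRP. Its charge restricts passage only through intact bilayers, so ranking by cell extracts could reward retention instead of production.
2. **Prepare submicromolar standards in product-free spent medium.** Released product is dilute.
3. **Assay washes and pellets too, with duplicates spiked before processing.** Uncorrected extraction losses make cells look emptier than they are.
4. **Rank clones by total product per mg of dry cells.** For each fraction, multiply concentration by volume and divide by spike recovery. Put all three on the same culture volume and add them, because clones may release different proportions.
5. **Stain parallel wells with propidium iodide at 24 hours.** Good growth curves can conceal fluoride-associated membrane damage. Include NaF, matched NaCl, and untreated wells of a producer and a nonproducer, and divide fluorescence by density, to separate fluoride effects from salt and pathway effects.
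6. **Record product in the medium as "extracellular."** Staining cannot distinguish leakage from export, and the evidence is too limited to supply a fixed ratio.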